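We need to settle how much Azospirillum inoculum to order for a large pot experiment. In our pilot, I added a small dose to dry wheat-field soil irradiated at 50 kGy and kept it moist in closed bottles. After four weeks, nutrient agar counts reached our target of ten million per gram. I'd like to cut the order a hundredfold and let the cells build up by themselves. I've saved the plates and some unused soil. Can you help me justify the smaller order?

Before cutting the order, establish that it was Azospirillum that reached the target. Dry soil can harbor survivors even after 50 kGy. They can multiply once wetted and form colonies on nutrient agar, so you could end up badly underdosing. How often this occurs is uncertain, so check your batch.

1. Count each colony type on the saved plates and identify representatives by strain-specific PCR.
2. Multiply the total, N, by the confirmed fraction, f, and compare that with your target. Net doublings are log2(fN/N0), with N0 the day-zero inoculant count and both counts per gram of dry soil.
3. Incubate replicate bottles of moistened, uninoculated soil under pilot conditions for all four weeks. Plate periodically and at the end, keep plates at least a week and record the detection limit.

Blank bottles and confirmed colonies support the smaller order for these conditions. If the soil grows anything, survivors may also have restrained your strain. In that case, autoclave all bottles of soil alike shortly before inoculation, retest and repeat the pilot with both checks. Prepare the pot soil to match, since heating changes its chemistry.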